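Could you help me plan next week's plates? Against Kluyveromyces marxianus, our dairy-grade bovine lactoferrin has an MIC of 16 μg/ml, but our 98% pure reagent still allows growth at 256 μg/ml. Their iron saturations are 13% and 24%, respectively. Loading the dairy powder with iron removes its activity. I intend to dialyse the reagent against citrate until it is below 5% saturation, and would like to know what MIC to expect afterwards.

Provisionally expect it to remain 8- to 16-fold weaker, if it is largely intact and your powder is fragment-rich. Reversal by iron does not prove that empty sites explain potency, since loading may also hinder peptide release.

First, run 2 and 100 μg of each product on SDS-PAGE to expose fragments. Next, deplete and load portions of both, keeping untreated controls. Remeasure protein and iron, then assay all six together up to 1,024 μg/ml. A persisting gap between depleted portions implicates source. Fragments can survive dialysis, so test size fractions to establish their role.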